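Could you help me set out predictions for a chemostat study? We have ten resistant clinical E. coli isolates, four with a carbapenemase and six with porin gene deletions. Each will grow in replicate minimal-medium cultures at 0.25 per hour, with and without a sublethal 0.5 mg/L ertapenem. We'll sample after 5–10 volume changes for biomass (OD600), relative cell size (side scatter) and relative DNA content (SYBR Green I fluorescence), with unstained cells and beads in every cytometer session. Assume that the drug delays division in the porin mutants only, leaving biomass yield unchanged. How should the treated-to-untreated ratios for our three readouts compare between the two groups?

Let's begin with the steady state, where dilution fixes growth at 0.25 per hour. Delayed division then means cells divide at a larger size, so unchanged biomass is packed into fewer, bigger cells. With replication continuing, each carries more DNA.

Side scatter responds to refractive index and internal structure as well as size, so could it mislead us? Without any enlargement, envelope changes might shift it modestly, but we would expect DNA per cell and cell counts to stay put. To hide real enlargement, scattering per unit mass would have to fall enough to cancel the added material, which is unlikely within one isolate at the same growth rate. Scatter should give us the direction, though not an exact length ratio.

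OD600 also depends somewhat on shape, but moderate elongation should leave it tracking biomass reasonably well.

We therefore predict treated-to-untreated ratios near one for all three readouts in the four carbapenemase isolates. In the six porin mutants, OD600 should stay near one, while side scatter and SYBR Green fluorescence per cell both rise above one, not necessarily by the same factor. The groups should separate on size and DNA content while matching on biomass.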